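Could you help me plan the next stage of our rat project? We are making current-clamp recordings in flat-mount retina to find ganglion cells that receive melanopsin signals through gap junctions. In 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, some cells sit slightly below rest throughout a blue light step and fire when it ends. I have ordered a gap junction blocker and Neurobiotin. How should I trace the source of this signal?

Your first job is to find out whether the OFF pathway is still working, and the drug for that is the GluK1 antagonist ACET.

In mouse retina, your mixture can leave just this pattern, probably because DNQX spares some GluK1-containing kainate receptors on OFF bipolar cells. Light removes the remaining dark excitation, and its return can trigger a burst. A relayed melanopsin signal should depolarize the cell. Your gap junction blocker would be ambiguous at this point, because rod and cone circuits also use gap junctions.

1. Follow each cell through plain medium, L-AP4 alone, your full mixture, and the mixture plus 1 μM ACET. Include cells that look purely ON, since L-AP4 can reverse their response.
2. In every solution, present steps lasting about 15 seconds across roughly 11 to 13.5 log photons/cm²/s.
3. Measure the final five seconds against baseline, following the lower voltage envelope to limit distortion from spikes. Score offset firing separately. Losing the transients does not prove blockade.
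4. Run time-matched recordings without ACET, in case the earlier drugs are simply slow to act.
5. Treat a hyperpolarization as leakage if brightness hardly affects it and ACET largely removes it.
6. Pursue cells that still depolarize slowly in ACET, respond more to brighter light, and recover over many seconds. The mouse threshold is near 12 log photons/cm²/s. Use Neurobiotin and melanopsin staining to help decide whether those signals are intrinsic or relayed.

Even in mouse, labs report mixed results and the evidence covers little of the retina's cell diversity, so your voltage traces before and after ACET must decide whether this applies to rat. A silent multielectrode array would not answer the question, because a small hyperpolarization can escape population spike counts.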